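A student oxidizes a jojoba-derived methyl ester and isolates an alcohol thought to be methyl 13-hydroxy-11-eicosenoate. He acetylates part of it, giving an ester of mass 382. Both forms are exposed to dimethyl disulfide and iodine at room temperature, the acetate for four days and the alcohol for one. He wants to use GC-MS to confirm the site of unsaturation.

**Which products should he seek from the acetate?**

He should seek two allylic mono(methylthio) isomers at 382 − 12 = 370, because replacement of acetate outweighs simple addition. The flanking groups weigh 185 and 99, so adding 86 predicts fragments at 271 and 185. Tris(methylthio) compounds, at 464, reach only about a quarter of the mixture. That estimate has little data behind it and is worth checking with a known acetate.

**Will the alcohol behave the same way?**

No, it gives predominantly the conventional bis(methylthio) adduct, at 434. However, hydrolysis in acetonitrile/HCl would destroy this adduct and make the thioethers dominant here too, so he should inject it without that treatment.

**Does the thioether pair prove his assignment?**

It shows only that the allylic unit spans carbons 11 to 13, since one precursor puts sulfur at either end. He should hydrogenate fresh material over Adams' catalyst, acetylate it, and find the oxygen from alpha cleavage. Oxygen on carbon 13 places the original double bond between carbons 11 and 12.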